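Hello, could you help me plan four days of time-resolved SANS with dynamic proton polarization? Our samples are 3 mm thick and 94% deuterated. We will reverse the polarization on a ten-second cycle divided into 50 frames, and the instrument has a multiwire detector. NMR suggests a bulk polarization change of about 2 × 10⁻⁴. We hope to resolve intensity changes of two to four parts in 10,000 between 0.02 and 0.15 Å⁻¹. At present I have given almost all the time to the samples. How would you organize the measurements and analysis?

My main change would be to give a cycled blank enough time to match a sample's statistics. Your detector may produce a frame-locked oscillation rivalling your signal, particularly at the bottom of your Q range, where modulation from leaked beam is carried along the wires. It accumulates just as your signal does and outlasts mean subtraction.

1. **Set up.** Look for beam escaping the stop, suppress it, and then freeze the geometry.

2. **Collect the blank early.** Load matched solvent and keep the beamstop, microwaves, trigger and all 50 frames exactly as for the samples.

3. **Keep beam spots out of the frame scaling.** Your expected transmission change is 0.1ΔP, or 2 × 10⁻⁵. Detector oscillation in a spot could be dozens of times larger, and dividing by it would write that error into every curve.

4. **Isolate what varies.** With all runs in the same units, take Z(Q,k) as frame k minus that run's cycle mean. Obtain C = 0.04ΣZ cos(2πk/50) and S = 0.04ΣZ sin(2πk/50). Let the residuals decide whether you need harmonics.

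5. **Examine the detector.** Make an image of atan2(S,C) from intense regions or a strong incoherent scatterer. A phase that marches regularly through the rows is instrumental. Check too whether rows passing through spots yield different radial averages from the remaining strips.

6. **Correct the samples.** At every Q, take away the blank's C and its S, as the artefact need not be in phase with your signal. You are assuming that the detector has not changed between runs.

7. **Analyse a second way.** Model each sample's uncorrected Z as signal plus a smooth background in Q and time, including polarization-dependent incoherent scattering with the bulk polarization constrained by NMR. Put any conflict with step 6 in your systematic error, watching the time constants especially.

Experience here is limited to one detector, and pixelwise correction with water is untested. Let your own blank decide: if its oscillation is convincingly negligible, skip step 6.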